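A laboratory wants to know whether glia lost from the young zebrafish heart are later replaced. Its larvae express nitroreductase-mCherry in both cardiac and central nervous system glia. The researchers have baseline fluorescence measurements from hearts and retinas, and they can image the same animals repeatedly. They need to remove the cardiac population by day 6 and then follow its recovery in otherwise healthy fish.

Fluorescence falls where nitroreductase-bearing cells receive enough metronidazole to die. Loss therefore depends on both expression and local exposure. A bath exposes both organs, but a caudal vein bolus reaches the heart before dispersing. Injected amount divided by body volume can thus underestimate cardiac exposure, while permeable nervous tissue may receive too little for ablation.

So inject that vein during days 3 to 5, using the lowest effective dose. Cardiac depletion without detectable retinal loss is achievable, although this mechanism is unmeasured. Check each organ's background-subtracted loss as 1 − treated mean / vehicle mean.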